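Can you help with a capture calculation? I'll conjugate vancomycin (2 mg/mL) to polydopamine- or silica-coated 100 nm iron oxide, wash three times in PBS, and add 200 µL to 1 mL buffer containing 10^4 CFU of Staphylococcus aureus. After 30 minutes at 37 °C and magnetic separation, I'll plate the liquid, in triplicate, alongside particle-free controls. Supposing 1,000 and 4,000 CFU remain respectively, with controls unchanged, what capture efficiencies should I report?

Your calculation counts every missing colony as a captured bacterium, so it is worth following a cell through to see whether vancomycin could make it disappear another way.

The cell starts in buffer with nothing to grow on, so wall synthesis slows sharply. Over the next few minutes, particles attach to D-Ala-D-Ala ends in its outer wall, and it sits that way for the rest of the half hour. Vancomycin kills S. aureus slowly, over many hours, and needs active wall building to do so. To explain your counts, it would have to kill 60 to 90% of nongrowing cells in 30 minutes, which is implausible. A cell loaded with particles then goes to the magnet, and is correctly counted as captured whatever happens to it later.

An uncaptured cell goes onto agar and resumes growth, where carried-over drug could matter. However, if each wash leaves roughly 5% of the liquid, 2 mg/mL falls to about 0.25 µg/mL, then to about 0.04 µg/mL in your assay, well below a typical MIC of 1 µg/mL. Polydopamine may release some adsorbed drug, but that also diffuses into a few hundred times the plated volume of agar. The cell should form a colony normally with either coating. Your unchanged controls also show that the buffer, tube walls and transfers are not costing you cells.

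Report 90% capture for the polydopamine-coated particles and 60% for the silica-coated ones, calculated as 100 × (1 − remaining CFU/control CFU), with the spread of your triplicates. Use total CFU in the final 1.2 mL for both samples and controls, and describe the values as capture measured by supernatant depletion after 30 minutes at 37 °C.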